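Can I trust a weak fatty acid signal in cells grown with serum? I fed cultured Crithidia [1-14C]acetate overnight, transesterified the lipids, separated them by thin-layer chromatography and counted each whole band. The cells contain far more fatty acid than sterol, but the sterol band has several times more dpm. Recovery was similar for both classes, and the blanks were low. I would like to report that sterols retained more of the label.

Your readout is total radioactivity per band, and that settles it. A large fatty acid pool can hide synthesis when you measure 13C enrichment, because the new label is spread through unlabelled lipid and disappears into the natural background. Carbon-14 has negligible natural background, and extra unlabelled lipid takes no decays away from a band. Subtract the blank, divide each band's dpm by the medium's dpm per nmol of total acetate, and normalise to time and cell number. You can then report that sterols retained more label, as you intended.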